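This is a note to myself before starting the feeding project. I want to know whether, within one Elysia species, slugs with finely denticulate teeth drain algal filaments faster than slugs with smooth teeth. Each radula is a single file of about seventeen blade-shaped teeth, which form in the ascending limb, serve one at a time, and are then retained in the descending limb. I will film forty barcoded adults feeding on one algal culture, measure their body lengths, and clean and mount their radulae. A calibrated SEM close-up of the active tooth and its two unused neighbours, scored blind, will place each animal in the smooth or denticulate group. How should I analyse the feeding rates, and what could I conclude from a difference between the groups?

The unit of replication is the slug, so the filmed events should reduce to one rate per animal, ideally the volume of filament emptied per second of sucking. The harder question is what the tooth groups represent.

Wear could make a denticulate tooth look smooth, but the two unused neighbours would expose that. Barcoding makes cryptic species unlikely, and the single culture removes differences in the food offered. Larger slugs may both pump faster and make different teeth, which your body lengths can address if the groups overlap in size.

Does agreement among three teeth establish the label, though? They lie in one file and share an orientation on the stub. If the cutting edge is turned away, all three could look smooth, and blind scoring would not help. That risk survives.

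They were also made consecutively, so they sample only a short stretch of life. That suits the mechanical question, since the active tooth presumably did the filmed feeding, but it cannot show that there are two kinds of slug. I know as background that sacoglossan teeth can change with growth and diet. Your groups could therefore be stages or feeding histories, either of which might affect speed independently. The descending limb holds each animal's earlier teeth, so you can look. Old denticulate teeth followed by unused smooth ones would demonstrate a switch, whereas the reverse could reflect wear.

I would go ahead, tilting each mount until the cutting edge is visible before accepting it as smooth, and extending the imaging along the retained teeth. Regress log feeding rate on tooth group and log body length, and report the rate ratio with its confidence interval. An even split gives reasonable power only for a large difference, about 0.9 standard deviations.

I am fairly confident that a clear difference would support saying that slugs currently using denticulate teeth feed faster, or slower, at a given body length. It would not show that denticles cause the difference, and switches within radulae would rule out fixed morphs.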